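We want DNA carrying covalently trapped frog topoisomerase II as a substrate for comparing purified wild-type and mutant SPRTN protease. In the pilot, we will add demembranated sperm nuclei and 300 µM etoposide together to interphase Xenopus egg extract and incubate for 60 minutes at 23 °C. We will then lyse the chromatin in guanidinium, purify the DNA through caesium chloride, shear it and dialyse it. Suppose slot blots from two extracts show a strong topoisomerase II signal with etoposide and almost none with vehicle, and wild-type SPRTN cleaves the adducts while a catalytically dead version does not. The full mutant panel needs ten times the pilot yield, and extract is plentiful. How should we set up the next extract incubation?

The pilot would give an etoposide-dependent topoisomerase II signal in two extracts, with cleavage by active SPRTN but not by the dead enzyme. That is the behaviour the substrate needs, so my question is whether making ten times more changes anything important.

Could the signal be tightly bound protein without a covalent link? Guanidinium and caesium chloride should strip that away, and the nearly blank vehicle control agrees. Carried-over frog proteases are similarly unlikely to survive purification, and they would also have produced cleavage in the dead-enzyme reaction.

Sperm nuclei differ from the established nuclei of cultured cells, because they must remodel their chromatin and assemble an envelope before replicating. Adding etoposide immediately could disturb those events. That would matter for studying replication-coupled repair, but here the extract only has to manufacture adducts, and it does. Delaying the drug might raise yield, yet it could also alter DNA structure or adduct modification, either of which might affect SPRTN. Repair during the hour may remove some adducts, but a usable population evidently survives.

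Scaling itself is the more credible risk. Packing ten times more nuclei into the same volume could exhaust topoisomerase or assembly factors, while one deep tube could change mixing and aeration. With plentiful extract, I have no reason to accept either uncertainty. Differences between preparations could confound the mutant comparison, but pooling the purified DNA removes that problem.

I would set up twelve pilot-sized reactions, allowing a margin for losses, with the same nuclei concentration and 300 µM etoposide added together with the nuclei, for 60 minutes at 23 °C. I would purify at the pilot's loading per gradient and pool everything into one aliquoted stock. My one check would be to repeat the wild-type versus dead SPRTN comparison on that stock before starting the panel. I am fairly confident that this will supply enough substrate with the same behaviour.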